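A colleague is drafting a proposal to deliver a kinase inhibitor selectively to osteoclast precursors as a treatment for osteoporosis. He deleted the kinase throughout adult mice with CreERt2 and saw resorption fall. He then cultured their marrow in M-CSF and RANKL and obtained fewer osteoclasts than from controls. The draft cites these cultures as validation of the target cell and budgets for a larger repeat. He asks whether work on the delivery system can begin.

Hold the delivery work until the kinase has been deleted in precursors isolated from normal, uninduced animals. The proposal requires it to act in those cells, and the present cultures cannot establish that. Deletion in stroma or an endocrine organ could have left the marrow with fewer or less responsive precursors. That legacy might explain the whole deficit, in which case the drug would be sent to the wrong cell. A larger repeat would retain the same ambiguity.

First, grow macrophages from floxed CreERt2 mice and Cre-negative littermates, none previously exposed to tamoxifen.

Second, give half of each preparation vehicle and half 4-hydroxytamoxifen before any RANKL. Begin with 300 nM for 72 hours, and tune this for good deletion and survival.

Third, measure loss of the kinase itself by genomic qPCR or immunoblot. A reporter may recombine more readily than the target.

Fourth, differentiate at full and submaximal RANKL, alongside wells with M-CSF alone. Record TRAP-positive multinucleated cells, secreted TRAP and hydroxyapatite resorption.

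Fifth, calculate (treated − vehicle) in Cre-positive cells minus (treated − vehicle) in Cre-negative cells. Set its confidence interval against the original deficit.

A comparable deficit would support the chosen target cell. A result tightly around zero despite efficient deletion would point elsewhere, and the money should go to lineage-restricted Cre crosses. These can also reveal roles in early progenitors or roles needing signals that cultures lack. Consider deleting paralogues together before abandoning the family.

Adding the inhibitor to normal cells is no shortcut, since it might block another kinase, such as the M-CSF receptor. Activity in cells lacking its intended targets would expose such an effect.

How often marrow carries over an environmental effect is unknown, so his hypothesis may survive. Meanwhile, the draft should say that knockout marrow forms fewer osteoclasts and that the responsible cell is unidentified.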